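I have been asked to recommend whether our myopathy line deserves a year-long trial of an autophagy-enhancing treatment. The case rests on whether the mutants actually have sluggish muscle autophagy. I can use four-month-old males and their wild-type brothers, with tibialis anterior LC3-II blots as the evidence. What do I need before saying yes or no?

Most people would immediately compare fed genotypes using colchicine. That usually works, but labs report different outcomes, and unresponsive controls could make me wrongly cancel the trial. I'll first check that two days at 0.4 mg/kg/day lifts LC3-II above vehicle in our fed wild types. I won't push the dose, since 0.6 mg/kg risks killing them. If a sound pilot stays flat, I'll add approved, monitored groups fasted during treatment, which measure induced flux. Otherwise, I'll base my recommendation on each genotype's rise while fed.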